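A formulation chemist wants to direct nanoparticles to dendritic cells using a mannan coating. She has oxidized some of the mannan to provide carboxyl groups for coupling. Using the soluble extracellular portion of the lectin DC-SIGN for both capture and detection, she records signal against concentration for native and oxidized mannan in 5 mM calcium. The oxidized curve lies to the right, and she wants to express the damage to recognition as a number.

Below saturation, model the blank-corrected signal as S = f(a × c), where c is polymer concentration and a combines capture and detection efficiency. Equal signals then give

R = c(oxidized)/c(native) = a(native)/a(oxidized).

A single buffer suffices only if calcium affects both efficiencies equally. Calcium's vast excess over carboxylate rules out bulk depletion, but it leaves local association, screening and conformational change possible. For human mannan-binding lectin, 30 mM and above can raise the oxidized signal partway while leaving the native signal unchanged. R must therefore be treated as a function of calcium:

R(5 mM) = R(plateau) × B.

Here B is the buffer-dependent factor, and R(plateau) is the loss that calcium cannot reverse. One measurement cannot determine both.

She should titrate both polymers at 5, 30 and 100 mM calcium, maintained through every step, and add levels until R stops falling. If the native curve stays fixed, R(5 mM)/R(plateau) gives B. Lectins differ, so B could be one for DC-SIGN. She should report the series and also measure near 1.2 mM free calcium for her targeting question.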